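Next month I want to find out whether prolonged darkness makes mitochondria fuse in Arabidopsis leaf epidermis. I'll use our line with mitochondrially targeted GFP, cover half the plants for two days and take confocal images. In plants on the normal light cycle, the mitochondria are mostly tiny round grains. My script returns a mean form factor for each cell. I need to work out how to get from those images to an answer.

Round grains will put my controls near 1, the floor for perimeter²/(4π × area). Anything that spoils a circle will lift that number, whether it is a longer body, a bud or several grains too close to resolve. So I can't equate an increase with fusion.

The same difficulty comes up in human GM-CSF macrophages. The geometry carries over to my leaves, but their response may be quite different, so I have to look.

I'll image darkened and control plants on the same day and add length and area to the script. Then I'll scramble the filenames and go through the highest scorers in the raw images. Longer, smooth tubules would argue for elongation. Little dumbbells or budded grains amid smaller pieces would argue for fission. I'll also shift the threshold, since clumps coming apart would hint at optical merging, though fine bud necks could part too. If I remain unsure, I'll try time-lapse imaging at that same stage.

My wording for a rise will be "less circular," upgraded to "elongated" only if the lengths and shapes earn it.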